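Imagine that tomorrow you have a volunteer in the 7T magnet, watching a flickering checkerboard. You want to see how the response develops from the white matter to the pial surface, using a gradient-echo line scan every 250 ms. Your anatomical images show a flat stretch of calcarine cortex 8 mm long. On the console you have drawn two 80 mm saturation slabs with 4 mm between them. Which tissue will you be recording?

You will probably record much more than you drew. A slab's transition is roughly its thickness divided by the pulse's time-bandwidth product, so thick slabs leave signal well inside their outlines. With phase encoding off, all of it joins your layers.

Your setting gives about 7–9 mm on some scanners. On others, the slabs must overlap to get that narrow. Nobody has established why, so you measure your own.

First, turn phase encoding on, keep the functional timing, and take an unsaturated reference.

Second, centre the slabs at ±(T + G)/2, where T is thickness and G is the signed gap. Start at +4 mm or slightly above. At +4 mm your centres are at ±42 mm, and at −4 mm they would be at ±38 mm. Work downward, but continue into overlap only while enough centre signal survives, because you are also saturating your target.

Third, average about ten cross-line profiles at each setting. Find the full width at half maximum and the centre signal relative to the reference. Divide outside signal by total signal to get leakage, using both the measured and intended widths, since a broad line looks deceptively clean against its own width.

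Fourth, choose the narrowest setting with adequate temporal SNR, and report the width you measured. Expect 6–9 mm, which works if the cortex is flat and active throughout.

What if you need 4 mm? Standard slabs would cost too much signal, so you program four Shinnar–Le Roux bands. Put two sharp ones 3 mm apart, each 15 mm thick, with time-bandwidth product 19, duration 7.8 ms and flip angle 110°. Cover the remaining tissue with two 120 mm bands, using product 2.7, 3.8 ms and 120°, and keep their soft edges away from the line. Apply root flipping to reduce peak RF power, and stay near a TR of 250 ms, because SAR becomes limiting around 200 ms.

Finally, in every session, inspect a saturated, phase-encoded image for width, centring and leftover fat.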